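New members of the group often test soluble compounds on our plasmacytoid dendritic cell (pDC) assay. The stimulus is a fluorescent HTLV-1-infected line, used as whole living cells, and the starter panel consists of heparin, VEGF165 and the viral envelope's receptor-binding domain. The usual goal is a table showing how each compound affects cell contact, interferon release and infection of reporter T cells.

1. Record the form of the virus before predicting anything. Whole cells carry virions in a surface matrix, so a free-virion competitor such as VEGF165 may fail to block binding.
2. Enter heparin as a likely enhancer of contact and interferon. Its long, charged chains may join that matrix to pDCs while the virions remain sheltered.
3. Assign the receptor-binding domain as the inhibition control, since it works in co-culture.
4. Plate about 20,000 cells of each type at several compound doses. The heparin prediction rests on little evidence, so verify it for our line.
5. Image samples at 4–5 hours and divide conjugates by conjugates plus unpaired cells of both types. Interferon alone cannot reveal adhesion.
6. Read interferon at 20–24 hours against untreated wells sharing the donor and line, because both affect output.
7. Run each compound with a soluble TLR7 agonist. An unaltered response argues against a general change in pDC responsiveness.
8. Fill the infection column only from reporter cells, because heparin can increase sensing without measurably affecting transmission.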